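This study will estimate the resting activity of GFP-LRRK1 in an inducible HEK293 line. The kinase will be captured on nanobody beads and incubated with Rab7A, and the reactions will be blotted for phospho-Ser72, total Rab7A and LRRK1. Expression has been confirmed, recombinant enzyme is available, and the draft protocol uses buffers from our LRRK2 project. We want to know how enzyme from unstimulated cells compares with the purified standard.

The primary analysis will use samples lysed in 0.3% CHAPS and washed without Triton. The 1% Triton X-100 customary for LRRK2 recovers LRRK1 normally but leaves it weakly active, which would understate resting activity.

We will report (phospho-Rab7A / total Rab7A) / LRRK1 signal relative to the recombinant standard. Because support for the detergent effect is slim, matched dishes will first be processed both ways to establish its size.

Any blots of cellular Rab7A will use separate Triton lysates, as CHAPS extracts roughly half as much of it.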